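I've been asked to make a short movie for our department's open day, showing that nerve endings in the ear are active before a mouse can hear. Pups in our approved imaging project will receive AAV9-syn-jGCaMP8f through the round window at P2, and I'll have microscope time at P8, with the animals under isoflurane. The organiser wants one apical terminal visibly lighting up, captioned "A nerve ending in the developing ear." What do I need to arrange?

My first thought is whether I need different mice. This viral protocol gives something like a tenth of the detected transients that transgenic GCaMP6 does, to the extent that separate lines can be compared. If I were reporting how often terminals are normally active, I'd ask for Snap25-GCaMP6s pups.

But the request is for one terminal lighting up, and the caption makes no claim about frequency or about the neighbours that stay dark. A clear transient illustrates the point however many others go undetected. Breeding a line or running a comparison of reporters would add nothing to the movie.

So I'll do an ordinary session. I'll browse the apex for a well-labelled, active terminal, record for several minutes, and correct the movie for motion. I'll make sure the flash is local to the terminal and doesn't coincide with a shift in focus. Then I'll trim around a clean event and add a scale bar and a clock. I'm booking the P8 slot with the injected pups as planned.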